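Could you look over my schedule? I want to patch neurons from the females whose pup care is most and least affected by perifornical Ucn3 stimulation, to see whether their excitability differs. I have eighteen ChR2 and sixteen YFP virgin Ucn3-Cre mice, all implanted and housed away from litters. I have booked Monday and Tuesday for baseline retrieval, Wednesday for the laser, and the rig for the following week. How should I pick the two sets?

Your schedule could fill the resistant set with susceptible mice that had simply learned to parent by Wednesday. Even one unstimulated first encounter can establish care that Ucn3 stimulation no longer overrides, so your recordings might compare two arbitrary groups. Use the same three days differently.

1. Keep everyone away from pups until Monday, and habituate them only to the room and tether. Do not screen for retrievers or counterbalance the order, since both give unstimulated first encounters.
2. Run the laser ON on Monday, OFF on Tuesday and ON on Wednesday. Give the YFP mice identical light and handling.
3. Place two pups aged one to four days opposite the home-cage nest. Time five minutes from first snout contact, then remove them promptly. Stop at once if a pup is bitten.
4. Record pups retrieved, retrieval latency, time in the nest with pups and investigation bout length. Keep non-retrievers, with censored latencies.
5. Test the group-by-session interaction. Controls should improve while ChR2 females worsen on Wednesday. Carry on even if Monday looks unremarkable.
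6. Calculate d = Tuesday − Wednesday for fraction retrieved and for fraction of time in the nest with pups. Convert each to z = (d − mean YFP d) / s, with s the pooled within-group standard deviation of d. Average the two, and rank the mice, with the highest being most suppressed.
7. Confirm that controls improved and that locomotion, expression and fibre placement do not explain the ranking. Compare the groups on Tuesday too, because lingering suppression would shrink the scores.

The score is unvalidated and rests on one noisy contrast. Select extremes for patching only if ChR2 scores spread more widely than YFP scores and agree with latency changes. Bear in mind that the evidence for the order effect is limited, and that Wednesday's deficit could reflect acute or cumulative stimulation.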